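A photochemist would naturally assume that a water-loving dye inside a neutral lipid vesicle behaves as it does in open water. Yet pyranine, which gives up a proton when lit, does so more slowly there. It probably spends time on the membrane that was supposed only to enclose it.

An RNA biologist might likewise trust a nitrocellulose sheet to catch protein-linked RNA and let the rest through. Some products keep unlinked RNA as well, for unknown reasons, and exaggerate the bound amount. The mechanisms may differ, but each method treats a large surface as a bystander when it may be holding the very thing measured.

Exercise.

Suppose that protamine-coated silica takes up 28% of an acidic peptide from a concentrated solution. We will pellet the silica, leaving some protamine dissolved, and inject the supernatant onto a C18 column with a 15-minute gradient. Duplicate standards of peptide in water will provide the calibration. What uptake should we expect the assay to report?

Solution. The coated silica is meant to bind, but the peptide also meets the column and tubing, which we trust as others trust their membranes. Anything left on them is missing from its peak. The standards make that journey without protamine, while the sample has some.

Analogy cannot tell us which loses more. It is a particular finding that an acidic peptide can be partly held over to the next injection, chiefly when protamine is lacking, and that more acetonitrile may not help. If this peptide does so, expect less than 28%. Were the standards alone to lose a tenth, the free 72% would read as 80%, giving 20% uptake.

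To find out, run the top standard with and without protamine and compare protamine-only blanks injected after each. For the assay, remove the silica first, since extra protamine could alter binding. Then add 10 µL of 1.5 mg/mL protamine to 190 µL of every standard and supernatant. If this 75 µg/mL is suitable, the vials should stay clear, the peaks separate, and the blank after the spiked standard be nearly free of peptide.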